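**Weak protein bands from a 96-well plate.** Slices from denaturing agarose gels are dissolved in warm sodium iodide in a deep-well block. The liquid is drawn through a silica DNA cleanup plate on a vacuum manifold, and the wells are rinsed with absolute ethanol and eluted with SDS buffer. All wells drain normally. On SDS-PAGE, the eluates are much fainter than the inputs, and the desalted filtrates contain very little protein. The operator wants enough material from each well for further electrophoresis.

This pattern typically arises when protein binds to the silica and then fails to come off. Oxidation during melting may create crosslinked aggregates, which would happen whether the liquid is later moved by vacuum or by centrifuge. Improving capture does little when the filtrate is already nearly empty, and even 2% DTT in the eluent leaves recovery poor. The essential correction is to have reductant present before the block is heated.

Start again with fresh slices.

1. Add 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl per volume of gel, for final concentrations of 5 M and 1 M.
2. Divide the gel percentage by 15 to find the final agarose concentration. About 0.6% works well. Above 0.8%, dilute further while maintaining both salt concentrations.
3. **Add fresh DTT or β-mercaptoethanol to about 1% in every well while the block is still cold.**
4. Adjust the pH to just below 5, which modestly helps proteins under about 25 kDa.
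5. Heat only until the slices dissolve, then draw the liquid through in portions.
6. Rinse with absolute ethanol. Water and 70% ethanol strip protein from the membrane.
7. Elute with 0.1% SDS in 20 mM Tris, pH 8. If SDS is unacceptable, use the somewhat less efficient mixture of 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5. Water or Tris alone will fail.

The evidence is limited and comes from spin columns, whose brands vary, so verify the fix on your plate. Process a known amount with and without early reductant. Run equal proportions of input, desalted filtrate, rinse and eluate beside an input dilution series. Protein in the filtrate calls for more salt or lower pH. If it is absent everywhere, check the reductant's freshness and use the SDS eluent.

Do not use this procedure for ordinary polyacrylamide, or when activity or disulfide bonds must survive.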